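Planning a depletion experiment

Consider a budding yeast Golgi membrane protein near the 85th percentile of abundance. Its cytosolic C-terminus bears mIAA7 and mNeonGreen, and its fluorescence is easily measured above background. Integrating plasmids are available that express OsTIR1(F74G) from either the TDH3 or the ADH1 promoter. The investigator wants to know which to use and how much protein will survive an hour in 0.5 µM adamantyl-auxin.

Choose ADH1. This moderate promoter already makes enough receptor, and such a protein can fall by about 90% in 30 minutes and over 95% in an hour. Although stronger expression seems safer, TDH3 brings no gain and can both lower untreated levels and leave more protein after treatment. The penalty varies and has been examined for few targets, so test both promoters to learn its size. Subtract untagged background from every reading, then divide treated signal by starting signal. Check basal loss separately against a tagged strain lacking receptor.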